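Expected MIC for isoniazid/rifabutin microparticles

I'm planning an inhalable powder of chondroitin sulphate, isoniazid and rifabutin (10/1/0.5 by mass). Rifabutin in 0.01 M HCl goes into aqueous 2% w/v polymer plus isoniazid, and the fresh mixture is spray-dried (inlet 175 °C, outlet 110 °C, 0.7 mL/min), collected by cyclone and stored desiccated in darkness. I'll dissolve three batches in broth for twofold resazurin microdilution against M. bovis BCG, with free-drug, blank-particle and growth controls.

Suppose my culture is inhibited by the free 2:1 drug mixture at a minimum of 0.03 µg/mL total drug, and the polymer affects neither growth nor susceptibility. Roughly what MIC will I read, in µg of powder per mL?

Let's put the mass balance up first. Drug makes up 1.5 of 11.5 parts, or 13%, in the same 2:1 ratio as our free mixture.

Now, what else do the acid and heat do? We would need to lose about half the activity to shift one full dilution. The acid is dilute and contact is brief, and rifabutin lacks the hydrolysable hydrazone that makes rifampicin react readily with isoniazid in acid. Evaporation keeps droplets well below the inlet temperature. The powder does sit warm in the collector, but it is dry by then, so losing half is unlikely.

Could the polymer hold drug back? Its reducing ends can bind isoniazid, but chains of roughly 20 kDa supply only about 0.5 mmol of ends per 7 mmol of drug. Its sulphates can pair with protonated rifabutin, but that pairing should dissociate on enormous dilution into salty broth.

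So we divide 0.03 by 0.13 and expect about 0.23 µg of powder per mL, which would read as 0.25 µg/mL on a standard twofold series, give or take one well. That corresponds to roughly 0.02 µg/mL isoniazid and 0.01 µg/mL rifabutin.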